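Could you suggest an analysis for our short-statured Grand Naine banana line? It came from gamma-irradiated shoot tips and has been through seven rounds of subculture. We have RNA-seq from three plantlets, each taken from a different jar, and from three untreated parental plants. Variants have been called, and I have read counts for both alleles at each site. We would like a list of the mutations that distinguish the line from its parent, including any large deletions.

Your replicates are three separate plantlets descended from multicellular shoot tips, so they may contain different cell lineages. Pooling them or demanding agreement could hide even the line's commonest deletion. Reserve the agreement rule for point markers. For deletions, plot each plantlet's allele fractions on its own, using well-covered sites heterozygous in all three parental plants. Retain stretches where adjacent genes lose an allele wholly or partly, even in just one plantlet. Then test those stretches in genomic DNA from dozens of plantlets and several organs, with parental controls, to establish prevalence and chimerism.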